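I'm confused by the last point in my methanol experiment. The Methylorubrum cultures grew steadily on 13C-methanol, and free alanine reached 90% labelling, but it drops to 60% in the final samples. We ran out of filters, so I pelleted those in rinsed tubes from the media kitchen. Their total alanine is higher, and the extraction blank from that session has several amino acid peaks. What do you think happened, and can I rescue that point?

Those tubes probably added unlabelled alanine from tryptone or yeast extract residue, which fits the larger pool and dirty blank. Pelleting can disturb alanine too, but wouldn't explain the blank.

Contamination alone predicts about 1.5 times the expected total alanine, with the extra almost entirely M+0 and the M+2 to M+3 ratio unchanged. Extract a few more kitchen tubes alongside new ones to distinguish tube residue from dirty solvent.

I'd exclude the point, since residue varies between tubes and blank subtraction gives only an estimate. Any remaining pellets could be washed and hydrolysed to check protein-bound alanine, although that reflects cumulative labelling.

For a proper replacement, repeat with filters, new tubes and a process blank, including the preceding time point as an overlap.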